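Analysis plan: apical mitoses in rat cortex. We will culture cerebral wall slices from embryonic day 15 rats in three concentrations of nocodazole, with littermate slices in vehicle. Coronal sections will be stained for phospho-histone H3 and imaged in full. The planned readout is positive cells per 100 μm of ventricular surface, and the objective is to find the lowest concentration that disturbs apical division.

Rationale. Raw density could mistake a change in tissue shape for a division defect. In embryonic day 13 mouse cerebral wall slices, 10 μM nocodazole extends the apical surface about 1.2–1.3-fold, enough to take a fifth off the density without removing any mitoses. Results are not uniform across laboratories, and the magnitude is not established for rat or for other doses. We will therefore measure length at every concentration.

Procedure. In the matched sections used for counting, we will trace the apical surface between identical anatomical landmarks. Each concentration's expansion factor will be its traced length divided by the littermate vehicle length. Wherever the surface has lengthened, we will multiply treated density by that factor as a working correction. Elsewhere, raw density will stand.

Interpretation. The adjustment covers one axis and misses any spreading perpendicular to the section, so a small residual deficit will not by itself count as impaired nuclear migration. We will tabulate lengths, raw densities and adjusted densities, and select the concentration with expansion taken into account.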